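You might look at mice with both copies of a transcription factor gene missing one domain, and take their defect as the full measure of that domain. You could be underestimating it. The weakened protein can accumulate, possibly through lost self-repression, and partly compensate. Quantity can conceal a handicap, and that applies well beyond mice.

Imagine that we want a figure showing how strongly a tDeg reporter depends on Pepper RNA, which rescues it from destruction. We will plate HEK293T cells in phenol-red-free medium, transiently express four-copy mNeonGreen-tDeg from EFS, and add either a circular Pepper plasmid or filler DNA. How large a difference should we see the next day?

Again we are measuring a handicap in a protein that is plentifully supplied. Make enough of it and the disadvantaged condition starts to resemble the favoured one. Our handicapped protein is reporter without Pepper, and if it builds up anyway, we will understate how much Pepper matters. The resemblance is only a pattern, because here the surplus comes from our own promoter, with no feedback needed.

Expect about twofold, with the filler wells already bright. You have to know this about EFS: people call it moderate, but in these cells it takes the reporter past its dark range, probably by exceeding degradation capacity. UbC gives around tenfold, and the weaker miniCMV around sixfold.

For the figure, build the UbC version and compare it with miniCMV at 24 hours, holding Pepper expression comparable. Pick the best ratio that leaves the filler wells nearly dark and the Pepper wells easily measurable.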